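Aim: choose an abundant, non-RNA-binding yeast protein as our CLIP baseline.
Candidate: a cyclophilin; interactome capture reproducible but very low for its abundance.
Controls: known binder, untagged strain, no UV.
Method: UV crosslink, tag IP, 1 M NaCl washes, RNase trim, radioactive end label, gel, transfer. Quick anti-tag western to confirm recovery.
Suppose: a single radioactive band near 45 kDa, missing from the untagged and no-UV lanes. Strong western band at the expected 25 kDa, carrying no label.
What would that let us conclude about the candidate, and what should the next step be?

The radioactivity marks RNA ends attached to something that survives the purification and runs near 45 kDa. The western marks the tag, and finds it at 25 kDa. To call this RNA binding by the cyclophilin, I need the protein in the radioactive band to be the cyclophilin, and neither measurement shows that.

The no-UV lane argues against direct phosphorylation of a protein or carryover of free RNA. The untagged lane argues against something that simply sticks to the beads, and the known binder tests whether the chemistry works. But an RNA-binding partner riding on the cyclophilin would also require both UV and the tag. Washing in 1 M NaCl makes that less likely without excluding it, since hydrophobic contacts can survive high salt.

Could the band be the candidate, shifted by its RNA? Only a tiny fraction of molecules crosslink, so an unlabelled main band and no western signal at 45 kDa would be unsurprising. The size of the shift bothers me more. A well-trimmed fragment adds a few kilodaltons, whereas 20 kDa implies roughly sixty nucleotides, and incomplete digestion usually gives a smear. A protected, structured RNA could give a discrete band, but a separate protein of around 40 kDa carrying a short stub seems more likely. The weak interactome signal doesn't settle it, since an abundant protein could appear there through incidental contacts or carryover.

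So the result would show that a crosslinked RNA complex comes down with the candidate, leaving the candidate's own status unresolved. That matters for a baseline, because sequencing this material could give another protein's binding profile, which would then be subtracted as background.

I would next repeat the purification with a denaturing step, heating in SDS and diluting before tag capture, at both the present and a much higher RNase dose. If the label disappears while cyclophilin recovery and the known binder's signal hold, I would keep the candidate and use those conditions throughout. If it collapses towards 25 kDa, indicating direct crosslinking, or stubbornly remains at 45 kDa, I would choose another baseline.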